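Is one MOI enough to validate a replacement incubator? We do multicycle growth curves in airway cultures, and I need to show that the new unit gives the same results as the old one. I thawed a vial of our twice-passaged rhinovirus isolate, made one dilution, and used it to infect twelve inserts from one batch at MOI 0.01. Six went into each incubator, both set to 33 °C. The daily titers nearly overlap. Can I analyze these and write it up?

Yes, that design suits your question. A single MOI becomes risky when you compare separate stocks, such as a passaged isolate and a rescued virus. One may hold more defective interfering particles and look unfit at 0.01 despite keeping up at 0.001. That situation calls for several doses.

All your inserts received the same dilution from the same vial. Whatever passage left in that stock went equally to both groups, so there is no difference between stocks to mistake for an incubator effect.

Take log10 titers and fit incubator, time and their interaction, allowing for repeated washes of each insert. Report the differences with confidence intervals, and compare those intervals with your lab's acceptance margin. A nonsignificant p-value alone does not show equivalence. Pay most attention to the rising phase, where a delay would be easiest to see, and attach the temperature and carbon dioxide logs.

If the intervals fall within the margin, you can report that the two units performed equivalently in this run at your routine dose.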